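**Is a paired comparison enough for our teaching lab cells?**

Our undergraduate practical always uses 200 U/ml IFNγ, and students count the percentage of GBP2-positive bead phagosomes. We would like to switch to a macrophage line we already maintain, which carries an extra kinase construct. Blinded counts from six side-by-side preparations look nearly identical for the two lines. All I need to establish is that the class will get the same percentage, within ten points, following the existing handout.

Yes, a paired analysis of those counts will do.

Your setup would be a concern if you were claiming that the kinase has no influence on GBP2 recruitment. Generous interferon can obscure an inhibitor, and phagosomes stay countable after losing plenty of protein. That claim would call for doses near the induction threshold and fluorescence measurements on individual phagosomes.

However, your question is limited to the percentage obtained with the handout's fixed dose. You measured exactly that, and a difference at some lower dose would have no bearing on the class.

For each preparation, subtract the old line's percentage from the new line's. Take the mean and standard deviation of the six differences, then form the 90% confidence interval as mean ± 2.015 × SD/√6. If it lies wholly between −10 and +10 points, you have shown equivalence at the conventional 5% level and can switch. If it crosses either boundary, equivalence has not yet been shown.

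In your course records, note that the comparison covers the positive fraction at 200 U/ml.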